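Cell biologists readily assume that equal amounts of a transporter mean equal transport. For SLC7A11, which imports cystine, engineered cells tend to fall short of natural cells with a matching protein band. The probable reason is that the added copies must share a delivery partner with the transporters already present.

Rivalry also complicates protein synthesis in the test tube. A laboratory-made transfer RNA can lose its assigned codon to a natural one in the same mixture, probably because natural modifications confer an advantage. In both settings, being present does not guarantee access to a resource that others use.

**Worked case**

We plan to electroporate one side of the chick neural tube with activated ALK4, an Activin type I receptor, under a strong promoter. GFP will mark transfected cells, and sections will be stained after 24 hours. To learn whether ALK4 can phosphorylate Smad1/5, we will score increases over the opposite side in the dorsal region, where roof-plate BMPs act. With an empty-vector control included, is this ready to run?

ALK4 and the resident BMP receptors can use the same type II receptors, which are the equivalent of the delivery partner. Excess ALK4 could win these as the natural transfer RNA wins codons. Whereas the transporter merely underperforms, ALK4 might also dismantle an existing signal. Dorsal staining could stay level or drop even if ALK4 phosphorylates Smad1/5, giving a false negative.

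There is a precedent in flies, where activated Baboon increases phospho-Mad in culture but drives it below normal in the wing pouch, probably by capturing the shared partner Punt. Whether the chick behaves this way needs checking, so extend the plan before running it.

Make one prediction for the endogenous BMP signal and another for ALK4's direct output. Score dorsal cells for decreases and more ventral, low-baseline cells for increases, each against the untransfected side. At a fixed ALK4 dose, add a shared type II receptor such as ACVR2A, and also electroporate that partner alone. If ALK4 is titrating it, the extra supply should restore dorsal signal, perhaps beyond normal. Report such a rescue as consistent with titration, because the partner may also increase ALK4's own activity.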